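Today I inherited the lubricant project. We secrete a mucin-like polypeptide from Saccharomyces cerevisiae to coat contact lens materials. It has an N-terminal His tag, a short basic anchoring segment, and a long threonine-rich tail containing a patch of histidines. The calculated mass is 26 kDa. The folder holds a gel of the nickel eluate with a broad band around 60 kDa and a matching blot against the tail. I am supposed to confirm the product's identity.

What would look different if the anchor were gone? Possibly nothing in this folder. Yapsins can cut after single basic residues, and the freed tail would still react with the antibody. With enough O-mannose, it could run far above 26 kDa despite being shorter. It could also reach the eluate without a tag, probably through that histidine patch, so repeating the column in guanidine would not decide anything.

I need the ends. Edman sequencing of the 60 kDa material comes first, and I'll warn the facility that there may be mixed starts. Counting from each start to the end of the construct, at about 110 Da per residue, tells me the most polypeptide that species can contain.

Meanwhile I'll run anti-His beside anti-tail, stain a gel for small pieces, and order a C-terminally tagged construct. A band that lights up only with the C-terminal tag would suggest loss of the front end. Mannosidase can test for sugar, but incomplete digestion makes it unreliable for length. For now, I'll describe the product as possibly truncated.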